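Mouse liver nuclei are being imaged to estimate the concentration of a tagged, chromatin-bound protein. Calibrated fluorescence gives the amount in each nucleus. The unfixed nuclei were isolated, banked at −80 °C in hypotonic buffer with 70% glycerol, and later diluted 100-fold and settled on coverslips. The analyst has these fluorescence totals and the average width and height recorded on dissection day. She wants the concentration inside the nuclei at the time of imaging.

The amounts and the dimensions were recorded on opposite sides of a glycerol freeze. Nuclei can stay shrunken after such storage, even once their buffer is restored.

Concentration is c = N/V, where N is the amount and V is the volume containing it. Approximating a nucleus as a spheroid of width w and height h gives V = πw²h/6. If storage multiplies width by p and height by q, then:

V(thawed) = p²q × V(fresh)

Planning values of p = 0.74 and q = 0.67 make p²q roughly 0.4. Dividing by the dissection-day volume could therefore underestimate concentration two- to threefold.

Those values come from a single human line and may not hold for liver. The analyst should instead calculate c = 6N/(πw²h) from each thawed nucleus's own dimensions. She can average its long and short axes for w, but needs a calibrated stack for h because adhesion flattens it. To find her own p and q, she should split a preparation and measure at least 20 nuclei per condition in the imaging buffer, on the same coverslips, repeating at her working delay.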